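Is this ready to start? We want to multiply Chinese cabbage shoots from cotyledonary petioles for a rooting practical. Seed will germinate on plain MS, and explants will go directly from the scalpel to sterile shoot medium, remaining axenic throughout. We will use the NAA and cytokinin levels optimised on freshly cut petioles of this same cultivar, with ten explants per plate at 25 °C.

People generally worry about cultivar differences, but your recipe was developed on the one you are using.

You are reusing conditions chosen on unchallenged tissue, with no pretreatment. That becomes risky when the real procedure adds a stress that alters the tissue's needs. In transformation, Agrobacterium reduces this crop's regeneration and raises its NAA optimum. One then tunes auxin on infected explants and germinates the donors on 50 µM tenoxicam, which may work by lowering defences ahead of infection.

All of that depends on bacteria reaching the explants, and yours never meet any. They will be in the same condition as the petioles on which the medium was optimised.

Go ahead as written. Germinate on plain MS, keep your established hormone levels, grow at 25 °C, and collect shoots for the practical at around four weeks.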